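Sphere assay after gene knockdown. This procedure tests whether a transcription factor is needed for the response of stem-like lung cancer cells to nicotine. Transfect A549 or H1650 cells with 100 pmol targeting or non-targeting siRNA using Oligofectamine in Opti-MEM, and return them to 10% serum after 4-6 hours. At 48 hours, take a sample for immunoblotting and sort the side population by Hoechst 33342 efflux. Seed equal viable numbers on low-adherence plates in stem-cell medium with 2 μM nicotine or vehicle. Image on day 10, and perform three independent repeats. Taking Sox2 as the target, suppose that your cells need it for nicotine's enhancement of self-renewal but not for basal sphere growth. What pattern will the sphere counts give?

Your key comparison is the nicotine-to-vehicle ratio within each siRNA group, so I would ask what could flatten that ratio or restore it.

Transfection stress could reduce sphere formation, but the non-targeting cells receive the same lipid and RNA dose. Both groups also have nearly two days to recover, and you seed equal viable numbers. To mimic Sox2 dependence, the stress would have to be specific to the targeting sequence and remove the nicotine response while sparing basal growth. General toxicity would instead lower the vehicle counts too, so it is an unlikely explanation.

The knockdown is also transient, and Sox2 may recover before day 10. However, you seed at 48 hours, near maximal depletion, and suppression usually lasts several more days. That covers the period when cells survive and begin founding spheres, which largely sets the count. Recovery would have to let nicotine recruit many new founders late enough to escape the knockdown, yet early enough to reach scoring size. A small residual response is more plausible than full restoration.

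You should therefore see nicotine increase sphere numbers over vehicle in the non-targeting group. Sox2-depleted cells in vehicle should give about the same count as non-targeting cells in vehicle, and adding nicotine should leave them at or slightly above that baseline. Only the non-targeting plus nicotine condition should stand clearly higher. With knockdown confirmed on your blot, that interaction supports a need for Sox2 in nicotine's enhancement, with basal sphere growth preserved.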